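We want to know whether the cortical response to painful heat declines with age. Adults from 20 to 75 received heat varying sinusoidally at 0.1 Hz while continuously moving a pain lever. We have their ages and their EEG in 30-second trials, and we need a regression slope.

Such recordings arise from a slow sensory wave S, brief evoked transients T, rating activity R and noise N. The first three repeat every ten seconds, so their Fourier components fall at multiples of 0.1 Hz:

X(f) = S(f) + T(f) + R(f) + N(f).

R can be substantial at harmonics yet small at the fundamental. Summing harmonics could therefore turn age differences in lever use into apparent sensory decline. Keeping only 0.1 Hz leaves approximately S + T + N.

To suppress T, replace each trial s0 beforehand with s0 − (s1 − s2). Here s1 is its 0.5-second moving mean, and s2 is s1 after a 2-second median filter and a Gaussian of 1-second full width at half maximum. Their difference estimates the transients.

Neighboring bins estimate N, so with trial-averaged log power L:

score = L(0.1) − [L(0.067) + L(0.133)]/2.

Regress this on age only if group scores exceed zero and phase coherence exceeds chance. The assumption that R(0.1) is small has limited support, so the slope stays provisional until checked with lever-free runs. Any harmonic you include must persist in, and be estimated from, those runs.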